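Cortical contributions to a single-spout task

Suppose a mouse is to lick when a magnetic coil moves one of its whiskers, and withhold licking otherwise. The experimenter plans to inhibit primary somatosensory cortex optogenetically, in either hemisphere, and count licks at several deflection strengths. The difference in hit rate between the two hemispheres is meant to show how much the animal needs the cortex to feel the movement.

That subtraction assumes that inhibition on the whisker's own side is neutral. In two-port yes/no tasks, ipsilateral silencing increases "yes" answers and contralateral silencing reduces them, so their difference overstates the impairment. Silencing both hemispheres largely removes this bias. Findings vary among laboratories, however, and in go/no-go tasks only the contralateral bias is established. The other two effects must be tested in the task at hand.

Target one hemisphere per session, with light on half the trials, and compare it with its own interleaved unlit trials. Include catch trials and barely detectable movements. Verify suppression by recording, and run sessions with the light visible but blocked from the brain. Present lick probabilities, false alarms and d′ = z(hit rate) − z(false-alarm rate), where z is the inverse standard normal distribution function. Threshold alone confounds sensitivity with willingness to respond.

Accept the ipsilateral control only when tight confidence intervals show unchanged hits and false alarms. If either shifts, analyse that hemisphere as a treatment, and test bilateral inhibition before interpreting missed deflections as unfelt.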